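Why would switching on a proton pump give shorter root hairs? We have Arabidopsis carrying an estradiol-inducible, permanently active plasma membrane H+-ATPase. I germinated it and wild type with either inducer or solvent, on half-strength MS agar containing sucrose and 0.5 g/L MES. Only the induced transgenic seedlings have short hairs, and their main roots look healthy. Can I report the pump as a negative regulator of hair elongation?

**Best answer:** You first need to vary the buffer. Your plates contain only about 2.5 mM MES, which strongly pumping roots can overwhelm. Low external pH shortens even wild-type hairs, and your solvent control cannot separate that from a direct effect of the pump. Stronger buffering may reverse your result.

1. Per litre, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES (or 2.13 g monohydrate), counting any MES in the salts. This gives 10 mM. Adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave.
2. Make your 0.5 g/L medium too. Consider equalising potassium, since stronger buffer takes more KOH and activated lines are sensitive to high potassium.
3. Grow both genotypes, with and without inducer, on both media. Add wild type on plates ranging from pH 5.7 to 5.0 to see what acid alone does.
4. Image at one age, around 2.5 to 3.5 days. Measure several hundred hairs per group, using seedlings or plates as replicates.
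5. If you can, film about ten hairs per group until they stop, allowing eight to ten hours. A short hair may have grown quickly but finished early.
6. Calculate induced transgenic minus induced wild-type length on each medium, and test the genotype-by-buffer interaction. If strong buffer removes or reverses the deficit, medium acidification is implicated.
7. Move spare seedlings onto 0.006% bromocresol purple plates at pH 6.5, keeping these weakly buffered. Yellowing, near pH 5.2, confirms acid release. If roots also acidify your 10 mM medium, try more MES and check that wild type still grows normally.

The evidence comes from activated alleles of a single pump, and 10 mM has not been optimised, so let this comparison decide for your construct. Longer hairs would not prove wall loosening, because acidity might also act through nutrient uptake.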